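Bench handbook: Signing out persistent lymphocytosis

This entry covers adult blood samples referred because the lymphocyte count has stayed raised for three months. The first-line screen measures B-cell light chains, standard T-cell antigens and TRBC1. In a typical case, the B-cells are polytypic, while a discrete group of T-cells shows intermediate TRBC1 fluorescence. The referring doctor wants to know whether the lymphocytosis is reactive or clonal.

Report an intermediate TRBC1 subset as indeterminate for clonality, and order dual TRBC1/TRBC2 staining. The single antibody commonly produces this appearance without any T-cell malignancy, so accepting it as clonal leads to overdiagnosis.

1. State the subset's percentage of lymphocytes without scoring it positive or negative, because either choice could manufacture apparent restriction.
2. Remove γδ cells from the analysis, because this assay cannot evaluate them.
3. Build the gate from CD2, CD3, CD4, CD5, CD7, CD8 and CD26. A gate based on TRBC1 would presuppose the answer.
4. Measure both isoforms simultaneously on at least 200 gated events, since small counts give unstable ratios. Use cytoplasmic staining if surface expression is too weak to classify.
5. Look for two distinct populations among background T-cells, which shows that the reagents worked.
6. Divide TRBC2-positive by TRBC1-positive events. Values outside 0.18 to 5.7 indicate restriction, because one isoform then exceeds 85%. Verify this interval locally.
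7. Use "T-cell clone of uncertain significance" only after demonstrating restriction and reviewing the clinical context, because the term asserts that a clone exists.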